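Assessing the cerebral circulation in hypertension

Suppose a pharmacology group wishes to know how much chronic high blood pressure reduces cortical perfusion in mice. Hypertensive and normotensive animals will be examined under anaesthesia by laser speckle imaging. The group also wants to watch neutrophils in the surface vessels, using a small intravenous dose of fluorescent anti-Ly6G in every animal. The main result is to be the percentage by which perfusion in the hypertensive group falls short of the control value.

A reagent that marks living cells can also change the circulation, and need not change it equally in sick and healthy animals. The known example is the anaesthetised APP^NL-G-F amyloid mouse, in which 0.1 mg/kg intravenous anti-Ly6G increases cerebral flow although no increase is detected in wild-types. Uniform dosing can then disguise some of the shortfall. The effect is not established in hypertension, so the design should presume neither its presence nor its absence.

By default, take the speckle recording before injecting the label, and calculate

deficit (%) = 100 × (control flow − hypertensive flow) / control flow

from the pre-injection group means. A cohort that receives no antibody is an alternative source of these values.

Findings also vary from lab to lab, so check the label directly. Divide hypertensive mice between the working antibody dose and an equal volume of vehicle, and compare how far flow moves from baseline during the usual imaging period. A greater increase with antibody shows that labelling disturbs the readout. Publish the percentage from unlabelled recordings as the main result, and use the labelled period for observing neutrophils.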